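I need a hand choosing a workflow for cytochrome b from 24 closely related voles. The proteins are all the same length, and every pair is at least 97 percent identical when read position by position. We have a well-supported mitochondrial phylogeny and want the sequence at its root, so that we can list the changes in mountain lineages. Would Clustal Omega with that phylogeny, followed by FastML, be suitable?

Most people would align along the known phylogeny and reconstruct directly from the result, and that is right for your voles.

The choice of aligner becomes a concern in much harder families. In simulations with high divergence, frequent indels and star-like trees, the true guide tree worsens near-root ancestors with Clustal Omega and PAGAN, though it helps PRANK. For those families one prefers MAFFT L-INS-i or E-INS-i and withholds the tree from the first two programs.

Your proteins, however, have equal lengths and already match at 97 percent or more of their positions. There are no gaps to place, so the order in which they are merged leaves the columns unchanged. FastML will receive the same alignment either way.

Run Clustal Omega with your phylogeny, then give FastML the alignment and the rooted tree. Choose marginal reconstruction and a substitution model for mitochondrial proteins. Take the root sequence and list the replacements along the branches leading to your mountain lineages.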